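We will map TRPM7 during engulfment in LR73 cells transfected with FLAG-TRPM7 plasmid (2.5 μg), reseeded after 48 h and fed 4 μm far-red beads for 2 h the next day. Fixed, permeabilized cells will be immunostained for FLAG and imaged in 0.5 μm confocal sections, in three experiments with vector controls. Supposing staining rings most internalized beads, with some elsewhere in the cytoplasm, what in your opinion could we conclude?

A ring around a bead could arise from antibody adsorption or optical bleed-through. Either would also ring the beads in identically stained vector controls, so dark controls would dispose of that concern.

Overexpressed channel could also accumulate in the endoplasmic reticulum, which may explain some of the cytoplasmic staining. To explain the rings, however, reticulum would have to outline most internalized beads more brightly than it labels the surrounding cytoplasm. Retention usually produces a widespread network and a nuclear rim, while contacts with phagosomes tend to be patchy. Sections of 0.5 μm through a 4 μm bead should distinguish those patterns from a continuous ring, and also separate enclosed beads from those sitting on the surface. Closely apposed membranes remain below confocal resolution, but trapped protein is the less likely explanation for consistent rings.

With negative vector controls, the reasonable conclusion is that FLAG-TRPM7 localizes at most bead-containing phagosomes in LR73 cells at 2 h, probably in their membrane, with a further pool in other intracellular membranes. This describes the expressed, tagged channel. Its time of arrival, its activity there and the behavior of endogenous TRPM7 are separate questions.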